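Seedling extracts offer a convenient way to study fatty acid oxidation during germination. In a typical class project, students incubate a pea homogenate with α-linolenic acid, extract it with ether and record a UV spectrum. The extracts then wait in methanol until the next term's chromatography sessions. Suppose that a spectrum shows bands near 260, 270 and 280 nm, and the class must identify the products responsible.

These bands may signal a leukotriene A-type epoxide, which need not vanish in seconds as leukotriene A4 does. The 15,16-epoxytriene apparently endures a half-hour neutral incubation and ether extraction. Stored methanol solutions then gradually acquire two 9-methoxy-16-hydroxy artifacts in a 1:1 ratio, which students could mistake for metabolites.

Analyze promptly, or store the dried extract in dry acetonitrile at −80°C under argon. Because the evidence is limited and this precaution untested, compare fresh, acetonitrile and methanol portions. A pair growing only in methanol indicates that epoxide survived.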